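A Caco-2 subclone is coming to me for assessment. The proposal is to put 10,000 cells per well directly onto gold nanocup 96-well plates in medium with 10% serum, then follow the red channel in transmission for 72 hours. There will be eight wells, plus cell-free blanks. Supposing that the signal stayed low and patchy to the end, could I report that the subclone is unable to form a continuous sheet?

I would be drawing a negative conclusion from an instrument that sees only a sliver of space above its surface. A low reading from any such device is ambiguous, because the sample may be deficient or may simply have been given a poor chance to make contact. Here the starting population is small, and only adsorbed serum proteins help it to spread on the gold. Even capable cells might give that result, and we could discard a useful subclone. All I could report is little cell material near the sensor under those conditions.

A fair test needs a more favourable start. For Caco-2, bare gold can be inferior to a thin coat of polyethyleneimine (PEI), as can poly-L-lysine and collagen IV. A seeding of 20,000 can also read stably where 10,000 reads sparsely. Other groups' findings are inconsistent, and this subclone is untested, so I'll run the parent line alongside and keep bare wells for comparison.

I'll treat wells and blanks with 50 µL of sterile 100 µg/mL PEI for two hours at 37°C, wash twice with sterile water, and record the baseline in warm medium. Then I'll seed 20,000 cells per well and verify the final coverage with crystal violet.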